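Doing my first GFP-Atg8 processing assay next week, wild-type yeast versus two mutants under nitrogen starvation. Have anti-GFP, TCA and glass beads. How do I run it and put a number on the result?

Run a starvation time course and report free GFP as a percentage of total GFP signal in each lane. GFP resists vacuolar proteases, so it accumulates as autophagy delivers the fusion there.

Grow the strains at 30°C to an OD600 of 0.5 to 0.8, keeping selection if the reporter is on a plasmid. Include an atg1 deletion as a negative control if you can. Take a time zero sample, wash twice in SD-N (0.17% yeast nitrogen base without amino acids or ammonium sulfate, 2% glucose), and resuspend in SD-N at about OD 1. Check the bottle, because ordinary nitrogen base contains ammonium sulfate. Keep shaking and collect 2 OD units at 1, 2 and 4 hours.

Add TCA to 10%, leave on ice for 20 minutes, pellet, wash twice with cold acetone and dry briefly. Add 100 µl of SDS sample buffer and about 50 µl of beads, vortex for five minutes, heat at 95°C for five minutes and spin. If the buffer turns yellow, add 1 M Tris base a microliter at a time until it is blue.

Run 10 µl on a 12% gel, transfer, block in 5% milk and probe with anti-GFP, starting at 1:1000 to 1:2000. Expect the fusion near 40 kDa and free GFP near 27 kDa. Check loading with Pgk1 or a total protein stain.

From one unsaturated exposure, subtract background and calculate 100 × free GFP / (free GFP + fusion). This ratio helps allow for expression differences, since starvation induces the ATG8 promoter. It is an index for comparing strains and may differ from the percentage of molecules processed, because an antibody need not detect both forms equally. Plot the mean and SD of three independent cultures, running wild type on every blot.

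Wild type should show little free GFP initially and a strong band by four hours. If a mutant shows none, look at it by fluorescence microscopy. GFP staying outside the vacuole suggests failed formation or delivery of autophagosomes, while puncta inside suggest failed breakdown. For subtle defects, the Pho8Δ60 assay is more quantitative.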